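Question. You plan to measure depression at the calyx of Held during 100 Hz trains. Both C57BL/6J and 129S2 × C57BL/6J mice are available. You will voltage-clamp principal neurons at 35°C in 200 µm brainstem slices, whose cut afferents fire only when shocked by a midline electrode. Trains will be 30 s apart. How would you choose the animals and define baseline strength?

Model answer. Depression is measured against a supposedly resting state, and is underestimated if the preparation is already receiving the stimulus. Platelet lysate in culture medium, for example, can turn on interferon signalling and probably blunts the apparent effect of test compounds. In anaesthetised mice, fast spontaneous firing probably depresses hybrid calyces in advance, which is why sound-evoked depression is best measured in young C57BL/6J adults, in cells below 20 Hz.

That problem requires spikes to reach the terminal before the stimulus. These afferents are silent until shocked, so each train meets a rested synapse.

Either background will therefore serve. Keep strain and age consistent, take the first synaptic current of each train as baseline, and divide the steady-state current by it in the usual way.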